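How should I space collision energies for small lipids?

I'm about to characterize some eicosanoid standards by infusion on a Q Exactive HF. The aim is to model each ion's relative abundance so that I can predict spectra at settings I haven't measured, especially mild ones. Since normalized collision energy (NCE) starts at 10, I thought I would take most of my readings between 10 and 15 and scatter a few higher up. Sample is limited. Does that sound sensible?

Move that cluster up by about eight units. Although the HF accepts NCE 10, these compounds often give almost identical relative intensities until about 18. Your design would mostly collect repeats, and a smooth model can bend badly trying to follow them.

Test this first with several scans each at 10, 18 and 20. When 10 and 18 are indistinguishable, one reading at 10 covers everything below 18. When they differ beyond scatter, intermediate settings are worth having. When 20 looks the same too, keep climbing until the spectrum changes.

Then pack your points just above that edge and spread them out farther up. For an edge near 18, adding 22, 24, 27, 32 and 40 to your three test settings makes a reasonable design.

Fit each ion with the points below the edge omitted, and offer predictions only above it. A four-parameter model needs at least five distinct energies, counting the entire flat region once.

The figure of 18 comes from one instrument and one compound family, so repeat the test for other masses, charges or machines.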